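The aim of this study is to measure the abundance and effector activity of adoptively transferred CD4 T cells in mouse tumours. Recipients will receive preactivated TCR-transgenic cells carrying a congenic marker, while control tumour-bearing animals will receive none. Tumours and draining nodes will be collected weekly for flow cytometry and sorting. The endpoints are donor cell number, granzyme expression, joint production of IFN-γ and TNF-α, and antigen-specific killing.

Donors will be defined as all live singlets bearing the congenic marker, regardless of CD4 expression. Control animals will set the threshold, and no CD4 enrichment will be used at harvest. A sizeable part of the donor population can be CD4-negative after a week in tumour tissue. Because that part is more cytotoxic and less often makes both cytokines, requiring CD4 would understate abundance and killing while exaggerating polyfunctionality.

Counts and staining endpoints will be reported first for all donors and then by CD4 status. Subset proportions will come from unstimulated aliquots at every site and harvest, avoiding CD4 loss caused by restimulation. TCRβ and lineage staining will verify the negative cells.

Each sorted subset will be incubated for 16 hours, at ten effectors per target, with an equal mixture of differently labelled MHC-II-positive targets bearing cognate or irrelevant peptide. Percent killing will be 100 × (1 − R/R₀), where R is the surviving cognate-to-irrelevant ratio with effectors and R₀ is that ratio without them.

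Existing evidence is narrow, so we will assume no particular subset size.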